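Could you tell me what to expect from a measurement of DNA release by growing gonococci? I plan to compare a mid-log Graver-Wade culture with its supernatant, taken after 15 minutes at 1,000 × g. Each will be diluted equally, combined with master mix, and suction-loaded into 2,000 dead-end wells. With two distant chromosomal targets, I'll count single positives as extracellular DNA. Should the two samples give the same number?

They ought to be close, but with this procedure I'd expect more from the whole culture. One of your samples contains sealed packets of the very substance you want to measure outside them, and you are adding chemicals while anything that leaks can still spread. Once that mixture is split up, newly spilled material is indistinguishable from what was free all along.

Your packets are gonococci, which lyse in alkaline conditions, PCR mix included. The supernatant has few cells to lose, whereas the culture will gain fragments, and with a multicopy target one cell can supply several singles. You could end up overstating natural release, or deciding that the spin removes free DNA. I can't give you the size of the gap, because that needs measuring for your mix.

Don't rely on speed, which just trims the time the cells spend lysing in the tube. Get them into the wells while they are still in medium, so that whatever the reagents release stays put and reads as a double positive. Load 2.5 µL of culture diluted in fresh Graver-Wade to about 250 colony-forming units, then 8 µL of mix containing 5 µL of 2x master mix, then oil without delay. Treat the supernatant identically. It should give few doubles and about as many singles as the culture.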